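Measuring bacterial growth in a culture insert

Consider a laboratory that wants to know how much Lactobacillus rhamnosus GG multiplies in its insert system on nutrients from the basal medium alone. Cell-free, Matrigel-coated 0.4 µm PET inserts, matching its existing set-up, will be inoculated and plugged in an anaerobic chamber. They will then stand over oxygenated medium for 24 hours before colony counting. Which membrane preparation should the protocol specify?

Use the Matrigel-coated 0.4 µm PET inserts as planned. A growth reference is most useful when its membrane, coating, medium and volumes match the system it is meant to describe.

The choice of support becomes a problem when primary human colonic cells are grown in static culture at an anaerobic air-liquid interface. On 0.4 µm PET, a sheet that looked healthy in air develops damaged patches, and it largely dies or detaches after a day with L. rhamnosus GG. Such cocultures call for 8 µm PET with an anchored, dried collagen I film beneath the Matrigel. The inserts in this example contain no epithelium, however, so the film would have nothing to protect. Adding it would cost labor and spoil the match to the existing apparatus.

Plate a sample of the inoculum to establish the starting count. Inoculate and plug the inserts, incubate for 24 hours, and recover the apical contents for serial dilution and plating. Divide final by initial colony-forming units per insert, and report that fold increase for the standard membrane.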